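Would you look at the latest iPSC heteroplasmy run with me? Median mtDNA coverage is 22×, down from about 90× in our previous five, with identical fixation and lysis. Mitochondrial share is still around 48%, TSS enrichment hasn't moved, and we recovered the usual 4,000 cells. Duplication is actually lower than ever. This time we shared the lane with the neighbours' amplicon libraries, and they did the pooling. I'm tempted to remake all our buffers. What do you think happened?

I think your library got too small a share of the lane, so leave the buffers alone. Lower coverage with lower duplication is what undersequencing looks like, and the steady mitochondrial share, TSS enrichment and cell recovery all say the prep worked.

Compare total read pairs with your previous runs. I'd expect a quarter or less of the usual number. Then ask for the demultiplexing report and pooling sheet. If the amplicons dominate, they were either overrepresented in the pool or clustered more efficiently, as short molecules do. If there is instead a large undetermined pile containing your indexes, correct the sample sheet and demultiplex again. With four-oligo index sets, listing only one would lose about three quarters of your reads. If everyone's yield was low, ask the facility about a rerun.

Unless the reads turn up, resequence the same library, preferably without amplicons. Quantify it by qPCR first, since the broad ATAC size range makes molarity from Qubit unreliable. Top up to your usual total reads per cell and process both sets of FASTQs together, so duplicates are removed across runs. That should bring you back near 90×.

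Until then, hold off on low heteroplasmy calls in individual cells. At 22×, a 5% variant gives no supporting reads about a third of the time.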